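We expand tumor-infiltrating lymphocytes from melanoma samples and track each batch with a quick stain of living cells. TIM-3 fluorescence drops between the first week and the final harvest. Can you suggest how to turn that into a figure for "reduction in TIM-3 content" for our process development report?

Antibody applied to living cells reports only the TIM-3 exposed outside. In cultured blood CD8+ cells, that portion can shrink while total content grows, because late cells keep much of it within. Whether tumor-derived cells do likewise needs checking. Take two portions at each stage, stain their surfaces, then fix and permeabilize both. Stain one again, using negative cells to control for nonspecific binding. Subtract background and calculate final-to-initial ratios separately. Base your content figure on the twice-stained portion, once a whole-cell immunoblot confirms its direction.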